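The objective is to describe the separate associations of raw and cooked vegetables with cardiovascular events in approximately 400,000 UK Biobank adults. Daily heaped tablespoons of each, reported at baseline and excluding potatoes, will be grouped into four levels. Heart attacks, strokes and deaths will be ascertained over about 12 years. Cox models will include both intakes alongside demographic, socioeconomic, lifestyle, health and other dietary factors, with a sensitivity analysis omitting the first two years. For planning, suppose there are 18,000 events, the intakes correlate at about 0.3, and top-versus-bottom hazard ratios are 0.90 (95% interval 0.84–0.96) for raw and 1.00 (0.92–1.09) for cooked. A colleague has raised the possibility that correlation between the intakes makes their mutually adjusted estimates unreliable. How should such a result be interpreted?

The detail that settles the colleague's question is the size of the correlation. Mutual adjustment becomes unstable when one exposure nearly predicts the other, leaving little independent variation. At 0.3, raw and cooked intakes share only about 9% of their variance. The corresponding variance inflation factor is 1/(1 − 0.09), or roughly 1.1, which widens standard errors by about 5%. A correlation nearer 0.8 or 0.9 would be needed to cause serious difficulty. With 18,000 events, the loss is trivial, and the quoted intervals already include it. Both intakes will therefore stay in the model.

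The result will be read as showing that, at the same cooked intake and measured covariates, people in the highest raw vegetable group have a 10% lower hazard of cardiovascular events than those in the lowest, with a plausible range of 4% to 16% lower. At the same raw intake, cooked vegetables show no evident association, with the data compatible with anything from an 8% lower to a 9% higher hazard. Any claim that the two associations differ from each other will rest on a direct comparison of their coefficients.

We will present both estimates as observational associations, alongside the intermediate intake levels and the planned analysis omitting the first two years. The conclusion will be a modest inverse association for raw vegetables and none detected for cooked vegetables.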